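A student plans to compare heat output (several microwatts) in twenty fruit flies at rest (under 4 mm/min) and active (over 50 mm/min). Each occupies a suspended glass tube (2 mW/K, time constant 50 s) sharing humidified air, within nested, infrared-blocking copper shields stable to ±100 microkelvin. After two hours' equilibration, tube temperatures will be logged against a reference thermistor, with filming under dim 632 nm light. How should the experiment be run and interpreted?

At 2 mW/K, each microwatt warms a tube by 0.5 mK. Several microwatts therefore give a few millikelvin, while shield fluctuations correspond to only about 0.2 µW before reference subtraction.

The 50-second lag needs thought, because heat from a brief walk spills into the following rest. It is manageable, since a tube reaches 95% of its new level in 150 seconds. Use the later parts of bouts lasting several minutes, or recover power as P = G(ΔT + τ dΔT/dt), where G is the conductance and τ the time constant, smoothing temperature and speed alike. Any remaining blur would shrink the difference between states.

Record empty-tube baselines with the same lighting and airflow, keep the air near saturation to limit evaporative cooling, and synchronise video with temperature. After equilibration, calculate each fly's mean power below 4 mm/min and above 50 mm/min, excluding intermediate speeds. Compare these as paired values, with flies as the replicates.

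Active periods should show higher heat output. The resting value estimates resting metabolic rate, and the paired difference estimates the extra metabolic cost associated with activity.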